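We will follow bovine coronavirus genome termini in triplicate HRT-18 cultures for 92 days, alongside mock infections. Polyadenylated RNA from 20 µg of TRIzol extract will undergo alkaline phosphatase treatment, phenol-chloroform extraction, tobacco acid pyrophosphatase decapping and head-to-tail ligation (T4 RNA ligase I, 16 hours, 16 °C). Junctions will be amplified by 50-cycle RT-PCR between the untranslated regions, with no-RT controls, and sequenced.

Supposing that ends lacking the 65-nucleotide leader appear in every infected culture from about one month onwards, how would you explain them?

The interpretation depends on which 5′ ends can be ligated. Broken RNA could in principle mimic a leaderless terminus, but T4 RNA ligase I needs a 5′ phosphate. The phosphatase removes those from existing fragments, and only afterwards does decapping expose a phosphate on previously capped molecules. Later breakage by heat, metal ions or common RNases mostly leaves 5′ hydroxyls, which do not ligate.

Fifty cycles could amplify a rare fragment that escaped this selection, but such fragments should give scattered endpoints and appear in the early samples too, since those contain abundant viral RNA and are processed identically. Breakdown is a poor explanation for the same loss emerging after a month in all three cultures. Negative mock and no-RT reactions would cover cellular products and contaminating DNA.

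The best explanation is that genuine, apparently capped viral RNAs with leaderless genomic 5′ ends arise during persistent infection and are maintained or repeatedly generated alongside the persisting virus.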